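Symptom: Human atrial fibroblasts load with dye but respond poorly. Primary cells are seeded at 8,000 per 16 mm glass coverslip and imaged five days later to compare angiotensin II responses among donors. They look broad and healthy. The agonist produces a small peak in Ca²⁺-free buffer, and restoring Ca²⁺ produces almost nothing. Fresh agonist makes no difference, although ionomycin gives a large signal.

Possible cause: The culture started at only about 40 cells/mm². Adult mouse cardiac fibroblasts kept this thinly on glass acquire myofibroblast features, release less Ca²⁺ and can lose detectable entry. Recording more cells will not recover an absent response. The mouse evidence is slim, so test this explanation in your human cells.

Remedy: Raise local density by confining the suspension.

1. Resuspend flask-grown cells at 1,000 per µL.
2. Deposit 10 µL on a dry coverslip, no wider than 6 mm, aiming above 300 attached cells/mm².
3. Allow 1–2 hours of humidified attachment, then slowly add 1–2 mL of medium.
4. Prepare several lower densities from the same donor alongside it.
5. At equal culture age, image away from the edges, count nuclei per area, and stain parallel coverslips for α-smooth muscle actin.

If entry appears in denser cultures, use one effective density for all donors. If it does not, consider TGF-β exposure, which can weaken responses despite crowding. Actin staining correlates with weak signaling but does not establish its cause.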